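Picture a bead of lab-grown retina, six months old, bathed in a molecule that makes cells skip a piece of RNA. In flat cultures such molecules peak within days. In this tissue the effect can climb for a month, possibly in part because entry is slow. Measure on the flat-culture schedule and you throw away a useful reagent. Any deadline learned from an easy target carries that risk.

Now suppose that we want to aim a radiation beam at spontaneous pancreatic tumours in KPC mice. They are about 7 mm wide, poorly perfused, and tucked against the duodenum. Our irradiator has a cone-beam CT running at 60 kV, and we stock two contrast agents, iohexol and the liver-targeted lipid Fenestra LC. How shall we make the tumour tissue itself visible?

Notice that we are delivering something to tissue that is hard to supply. Wherever that is so, an early blank may mean either that nothing will arrive or that little has arrived yet. Our tumour is the retina, and the habit of scanning soon after injection is the flat-culture schedule. Follow it and you would declare both agents useless.

The analogy cannot tell you which agent rewards patience. Intravenous iohexol clears within minutes, so waiting gains nothing. But Fenestra LC, which mainly shows vessels at one hour, makes these tumours patchily bright by the next day, with parts rivalling liver. Nobody knows why it stays there. So give the supplier's dose intravenously and scan about 24 hours later. Because the evidence is thin, begin with a few mice whose tumours are already located. Then draw your target around the whole uneven mass, dark patches included.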